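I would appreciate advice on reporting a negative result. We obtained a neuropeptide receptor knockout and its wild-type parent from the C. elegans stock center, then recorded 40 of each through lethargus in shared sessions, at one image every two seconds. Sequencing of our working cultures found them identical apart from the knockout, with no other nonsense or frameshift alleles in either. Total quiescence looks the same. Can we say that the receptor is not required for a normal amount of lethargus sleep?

Yes, provided the confidence interval excludes a reduction you would care about.

A normal total can mislead when a strain carries a second variant that conceals the mutation's effect. The stock ceh-17(np1) strain, for example, harbors the candidate suppressor fln-2(ot611) and reveals reduced quiescence only after outcrossing. Your sequencing answers that concern. The backgrounds match, and ot611 is a nonsense allele, so neither culture has it. You can analyze the recordings you have without further crosses.

Start by taking the difference between each image and the next. Treat a change smaller than 1% of body size as quiescence, after confirming that this separates paralyzed animals from awake larvae on your rig.

Next, compute the share of frames that are quiescent in each ten-minute window. Apply one definition of lethargus onset and exit to both strains, and obtain each worm's total quiescence and lethargus length. Estimate the difference between genotypes with its confidence interval, allowing for recording session. This is your main result.

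Then divide the record into sleep bouts, meaning quiescence lasting over six seconds, and intervening motion bouts. Report their durations and the number of transitions. To describe homeostasis, relate sleep bout length to the length of the previous motion bout and test whether the slope differs by genotype, using a mixed model with bouts nested within worms. Finish by comparing activity outside lethargus for any general movement defect.

If the interval for total quiescence is suitably narrow, write that the receptor is not required for a normal amount of lethargus sleep under these conditions, and give the bout results alongside. Keep the claim to lethargus, since you did not measure stress-induced sleep. A negative result in verified, matched strains is worth reporting.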